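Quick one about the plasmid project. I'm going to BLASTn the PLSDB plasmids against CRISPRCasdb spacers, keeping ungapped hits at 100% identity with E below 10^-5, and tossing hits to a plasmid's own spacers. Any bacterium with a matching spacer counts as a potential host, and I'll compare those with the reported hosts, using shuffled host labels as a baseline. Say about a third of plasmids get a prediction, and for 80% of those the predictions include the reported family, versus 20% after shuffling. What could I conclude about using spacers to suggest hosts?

It helps to put chance matches on a scale first. A 32-base spacer has about 2 × 10^19 possible sequences. A few hundred thousand spacers against a few billion plasmid bases, on both strands, gives roughly 10^15 comparisons, so you'd expect far less than one accidental full-length match in random sequence. BLAST can report shorter perfect stretches, so check alignment coverage, but at your cutoff chance won't account for a third of the plasmids.

Perfect identity does lose older encounters. At 2% divergence, roughly half of 32-base targets remain exact, and at 5%, about a fifth. However, a plasmid can offer many targets and needs only one surviving match. The loss reduces coverage and trims the host lists, especially of older associations, but it doesn't create false matches. It would matter if you treated the lists as complete host ranges, which your comparison doesn't require.

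I'd also consider whether agreement is cheap because a few families dominate both databases, or because long host lists include the right family by luck. Shuffling labels while keeping the lists intact preserves both effects, and they give you 20%. To explain your result, that background would have to be four times larger. Clusters of near-identical plasmids could weight the exact figure, but are unlikely to produce the whole 60-point gap.

You could conclude that exact spacer matches carry substantial host information at family level and are a useful way to suggest hosts. They recover the reported family for 80% of plasmids with a prediction, or about 27% of all plasmids. That doesn't mean 80% of individual predicted hosts are correct, and accuracy may be lower in poorly sampled groups. Additional families are candidates for past exposure to that sequence, without proof that the plasmid replicates there, and a missing hit says little about host range.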